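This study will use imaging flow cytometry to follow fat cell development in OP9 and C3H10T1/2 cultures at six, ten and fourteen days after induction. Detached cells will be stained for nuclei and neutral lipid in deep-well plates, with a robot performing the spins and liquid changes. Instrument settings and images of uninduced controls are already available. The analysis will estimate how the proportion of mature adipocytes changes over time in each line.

Recovery will be verified for each line and day before the robot discards anything. Routine aspiration removes floating adipocytes, while skimming abandons sinking ones, so either could create a false time trend.

At day six, we expect OP9 pellets to carry all stages, from about 7 to 40 µm, including numerous cells wider than 35 µm. C3H10T1/2 can produce floating adipocytes, as can human marrow stromal and mouse ear mesenchymal cultures. The reason is unresolved, and the qualitative OP9 evidence may not apply to later days.

1. We will withdraw a mixed reference sample before any spin.
2. After gentle centrifugation, we will examine sediment, liquid and meniscus microscopically for nucleated, lipid-filled cells, retaining every fraction that has them.
3. We will check pellet and cytometer counts and diameters against the reference, chiefly above 30 µm. Deficits will prompt a search for floaters and for oil released by rupture.
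4. Maturity gates will combine diameter with droplet morphology, since small cells also stain.

Follow-up purification will use washed floating layers where they form, and gentle size separation where adipocytes sink or set diameters are required.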